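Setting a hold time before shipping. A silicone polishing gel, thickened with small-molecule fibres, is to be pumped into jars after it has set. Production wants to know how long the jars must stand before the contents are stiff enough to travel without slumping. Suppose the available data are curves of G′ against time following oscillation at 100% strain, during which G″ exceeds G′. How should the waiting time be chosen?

The tempting shortcut is to read off when those curves reach the required stiffness. After pumping, the gel might not reach it at all. Fibrillar silicone gels can rebuild almost entirely after flowing at 100%, yet show only about a tenth of their original G′ after lengthy treatment at 700%.

Measure fresh duplicates at 100% and at a severe strain reflecting the pump, with 700% as a placeholder if necessary. Match the shear duration, rest and linear probe strain. Plot 100 × G′ / initial G′ against resting time, and watch the sample edge.

If the two curves agree, the existing data are adequate for estimating the hold. If the severe curve is much lower, repeat it with rough plates or a different gap. Should the shortfall vanish, or the edge break, suspect the measurement and obtain a clean run. Should it persist with the edge whole, treat it as material behaviour and plan from the severe curve.

Confirm the resulting time on pumped jars. If the required stiffness does not return within an acceptable wait, change the filling process or formulation.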